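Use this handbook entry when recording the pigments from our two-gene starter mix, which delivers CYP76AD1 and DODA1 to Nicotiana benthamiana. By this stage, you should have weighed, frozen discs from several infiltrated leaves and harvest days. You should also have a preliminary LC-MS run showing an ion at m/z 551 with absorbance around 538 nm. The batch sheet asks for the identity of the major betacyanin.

1. Take gomphrenin I as your working candidate. The mix lacks a glucosyltransferase, and the host probably puts glucose on betanidin's position 6 rather than position 5, which would give betanin.
2. Obtain standards of both isomers, because the preliminary mass and absorbance cannot distinguish them. Gomphrena globosa flowers supply gomphrenin I, and beetroot extract locates betanin and isobetanin.
3. Grind the discs and add 10 microliters per milligram of 50% methanol, 1 mM ascorbic acid and 0.5% formic acid. Work on ice to limit degradation.
4. Run samples and standards on C18, initially using 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. The standards must separate, because retention time is the deciding measurement.
5. Spike separate aliquots with each standard to guard against retention shifts. A true match grows without splitting.
6. Include untreated leaf to reveal background, and leaf also expressing a 5-O-glucosyltransferase, which should show betanin and essentially no gomphrenin I.
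7. Record the isomer that actually matches. The expectation rests on little evidence and may not apply to other hosts.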